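When adults briefly watch rewarded and unrewarded choices and then choose for themselves, hiding the demonstration before they choose makes them repeat more of its misses, while they omit about as few of its hits. A minority, roughly one in seven, habitually copy the whole hidden demonstration, failures included. Few do so when it stays visible. A group average makes this look like general forgetting, although an exact copy shows that every location was remembered.

Practical experience is that these copiers account for much of the increase in errors, and that brief practice and clearer instructions do not eliminate the habit. Hiding possibly changes what they try to do, for example by making the task seem like a recall test. But the copying could itself be a memory cost, a fallback for people who struggle to remember both the locations and which ones paid.

Whatever the cause, classify each person before interpreting the gap between conditions. Show demonstrations with every number of hits equally often, from none to all, and count omitted hits and repeated misses separately. Call someone a habitual copier if they reproduce the whole demonstration on at least 50% of trials where it contains a miss. This approach reveals the subgroup, though it has not been compared with other designs or cutoffs.

If you plan to attribute a gap to memory, compare the proportion of copiers with that in a visible control given the same timing and instructions. If copiers are common in either group, report them separately as well as in the total. If they are rare in both, use averages for each error type, but do not conclude that the gap is forgetting, because someone who tries to copy everything inaccurately can escape the count. This check detects copying without identifying its cause.

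Do not drop the copiers and call the remaining gap the memory cost, because their errors may be part of that cost.

The effect is established for adults in a timed grid search with one-second demonstrations, rewards that stay in place and a concurrent task. It may also occur elsewhere. Ordinary averages are right when exact reproduction is the goal, when every demonstrated choice is a hit, or when you only need to know how much hiding changes performance. Otherwise, classify people first, and do not call the gap forgetting from averages alone.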